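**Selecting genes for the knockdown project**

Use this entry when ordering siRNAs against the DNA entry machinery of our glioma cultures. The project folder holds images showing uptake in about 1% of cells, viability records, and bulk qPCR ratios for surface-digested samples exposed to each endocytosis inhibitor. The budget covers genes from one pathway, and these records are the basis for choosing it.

With only 1% of cells competent, equally rare drug-induced leakage could hide complete inhibition and misdirect the order.

1. Repeat exposures with fluorescent DNA and an impermeant dye, because digestion and good viability cannot exclude leakage.
2. Divide the newly leaky fraction by the competent fraction, then multiply by leaky cells' relative DNA brightness. This estimates the ratio's inflation. The estimate is unvalidated, so inspect the cells too.
3. Rerun qPCR at doses keeping inflation well below the decrease sought, since damage leaves pathways untested.
4. Order only when independent inhibitors reproducibly reduce uptake, because single drugs can mislead.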